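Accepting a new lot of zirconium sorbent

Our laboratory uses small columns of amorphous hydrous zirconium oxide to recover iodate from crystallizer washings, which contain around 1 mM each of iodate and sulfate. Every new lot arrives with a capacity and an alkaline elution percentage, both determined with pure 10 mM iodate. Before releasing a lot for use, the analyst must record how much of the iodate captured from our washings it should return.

1. Load fresh sorbent with our washings at their usual pH. This matters most, because loading conditions determine how much iodate resists elution. The residue left by the supplier's concentrated, sulfate-free solution largely disappears with feeds like ours. Sulfate may block the sites responsible, but this has not been established.

2. Continue until effluent iodate stabilizes at the feed value. Sum (feed concentration − effluent concentration) × fraction volume to find the amount bound. Retain negative values, because sulfate can push iodate back off.

3. Rinse briefly and elute with 0.1 M NaOH until iodate is negligible, so that unfinished elution is not mistaken for retention. Divide the amount eluted by the amount bound, and verify any deficit by analyzing the solid for iodine.

4. Rinse, then run 0.1 M HCl until the pH matches at both ends. Acid restores the exchange sites.

5. Complete several cycles and record the first separately, since it can be lower. Expect near-total recovery at well below the certified capacity.

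6. Enter these measured values. Never subtract the supplier's residue per gram, which can rival our entire loading and make a good lot look useless.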